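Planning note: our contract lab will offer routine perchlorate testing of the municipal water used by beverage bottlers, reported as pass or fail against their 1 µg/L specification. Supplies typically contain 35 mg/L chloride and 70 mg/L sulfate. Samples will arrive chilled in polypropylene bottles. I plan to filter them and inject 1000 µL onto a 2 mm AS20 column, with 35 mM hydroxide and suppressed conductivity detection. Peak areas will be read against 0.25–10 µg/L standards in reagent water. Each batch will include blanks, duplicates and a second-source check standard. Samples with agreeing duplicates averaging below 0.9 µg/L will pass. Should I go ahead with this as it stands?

A pass means trusting that perchlorate gives the same measured area in tap water as in reagent water, to within roughly the 10% between my cutoff and the specification. Loss in storage is unlikely to undermine that, since perchlorate is stable in chilled polypropylene and adsorbs little to suitable filters. A coeluting compound would generally raise the result, causing a false failure, and the blanks cover contamination in the lab.

The large injection needs more thought. One millilitre carries about 1 µeq of chloride and 1.5 µeq of sulfate, plus perhaps a few of bicarbonate. As I recall, this column's capacity is somewhere near 75 µeq, so gross overload is unlikely at the typical composition. But sulfate outweighs perchlorate 70,000 to one at the specification, and conductivity responds to both. Perchlorate elutes later, yet its tiny peak can still sit on the matrix tail. Slight broadening on a sloping baseline would let the integrator clip area that it captures in clean standards. Findings on such losses in tap water are mixed from lab to lab. If recovery were 80%, water containing 1.1 µg/L would read 0.88 and pass.

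Would I notice? The duplicates would share the bias and agree. The blanks would be clean, and the second-source standard would confirm only the calibration. Recovery may well be good in these waters, but nothing in the batch measures it, and a saltier supply or an ageing column could lower it without warning.

As it stands, the plan risks undetected false passes, so I will add a matrix spike before offering it. I will spike each supply at 1 µg/L in every batch, and issue a pass only when the result, allowing for measured recovery and its uncertainty, remains below the specification. Samples with poor recovery will be held for sulfate removal or mass spectrometric analysis.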